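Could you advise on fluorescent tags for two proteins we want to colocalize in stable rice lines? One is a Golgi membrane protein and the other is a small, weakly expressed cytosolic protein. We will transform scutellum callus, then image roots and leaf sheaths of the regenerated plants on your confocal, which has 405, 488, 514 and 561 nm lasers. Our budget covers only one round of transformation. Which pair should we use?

I'd use mNeonGreen on the weak cytosolic protein and mScarlet-I on the Golgi protein. The scarce protein gets a very bright tag in a channel well away from chlorophyll, while concentrated Golgi puncta are easy to see in red. Both tags are monomeric, which helps avoid membrane aggregation.

With one round of transformation, I'd proceed as follows.

1. Put both fusions on one T-DNA, using rice-optimized coding sequences and different promoters and terminators. Maize ubiquitin for the cytosolic protein and rice actin 1 for the Golgi protein are dependable. If native abundance matters, use the native promoter and accept a dimmer signal.
2. Keep tags away from targeting signals, with a flexible linker of about ten residues. For a type II Golgi protein, tag the C terminus. The tag may outweigh your small protein, so try both ends.
3. Test the fusions and final plasmid in rice protoplasts before committing. Include single colors for bleed-through and free mNeonGreen for comparison, and check for cleavage by western blot. Bright protoplasts or callus don't guarantee bright plants, so favor versions of both tags that already work in regenerated rice.
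4. Aim for 15 to 20 independent events, keeping several with moderate expression and normal growth. Regenerate some untransformed plants as autofluorescence controls.
5. Excite mNeonGreen at 488 nm and collect at 500 to 545 nm, then mScarlet-I at 561 nm and collect at 575 to 630 nm. Switch between lasers line by line, because Golgi stacks move between frames.

Start with young roots and the inner epidermis of the sheath, using a water immersion objective. If wall autofluorescence competes with mNeonGreen, try 514 nm excitation. Monomeric EGFP is a good alternative if you need your existing anti-GFP reagents, and mCherry is dimmer but more acid tolerant if the tag faces a late Golgi lumen.

Cytosolic signal surrounds every Golgi stack, so some overlap is inevitable. To show recruitment, measure green enrichment at the puncta over neighboring cytoplasm and compare it with free mNeonGreen.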